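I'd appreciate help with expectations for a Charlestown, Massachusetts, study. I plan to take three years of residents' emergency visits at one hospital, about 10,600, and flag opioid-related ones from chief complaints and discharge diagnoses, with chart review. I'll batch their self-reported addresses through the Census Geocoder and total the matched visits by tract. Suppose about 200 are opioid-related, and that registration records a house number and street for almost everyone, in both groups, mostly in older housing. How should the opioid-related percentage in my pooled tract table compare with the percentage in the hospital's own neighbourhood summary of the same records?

Pooling the tracts recreates the hospital's set of records, minus any that fail to geocode. The percentage would shift appreciably only if opioid-related visits failed much more often, for example because many were recorded as homeless or lacked a street address. Here, both groups almost always have a house number and street, and long-established housing is well covered by Census address ranges. The remaining failures should be few and mostly clerical. Even losing five percentage points more of the opioid visits would only move the figure from about 1.9% to 1.8%.

The two percentages should therefore be nearly identical, at about 200 in 10,600, or 1.9%.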